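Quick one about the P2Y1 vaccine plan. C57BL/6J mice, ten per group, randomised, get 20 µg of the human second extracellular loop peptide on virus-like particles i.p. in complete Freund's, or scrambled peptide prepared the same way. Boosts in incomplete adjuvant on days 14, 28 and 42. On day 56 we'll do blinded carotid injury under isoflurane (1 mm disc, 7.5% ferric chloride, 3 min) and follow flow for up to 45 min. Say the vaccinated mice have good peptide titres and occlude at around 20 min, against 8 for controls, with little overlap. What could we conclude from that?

The path from peptide to occlusion time begins with antibody, only some of which will recognise the folded mouse receptor. The human and mouse loops are closely similar, so cross-reaction is plausible, although peptide titres do not prove it. Inflammation from Freund's adjuvant and responses to the particles occur in both groups and should not explain the separation.

Antibody reaching platelets could block P2Y1, or could send them to the spleen and liver for clearance. However, P2Y1 is sparse, at roughly a few hundred copies per platelet at most, against tens of thousands for the usual targets of depleting antibodies. Carotid occlusion also tolerates considerable platelet loss. Moving from 8 to 20 minutes would probably require counts to fall by roughly 70–80% or more. Such sustained depletion is unlikely with so little antibody coating, though it is not excluded.

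At the injury, reduced P2Y1 signalling would weaken ADP-driven recruitment, allowing more platelets to wash downstream while other pathways eventually close the vessel. Delayed occlusion fits that behaviour, and both times lie well within the 45-minute window.

The supported conclusion is that vaccination with this loop sequence substantially delays arterial thrombosis in this mouse model, most plausibly through antibody inhibition of P2Y1. Stating that mechanism as established would require a platelet count and evidence of impaired ADP-induced shape change or calcium signalling. The result does not yet establish bleeding safety or efficacy in humans.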